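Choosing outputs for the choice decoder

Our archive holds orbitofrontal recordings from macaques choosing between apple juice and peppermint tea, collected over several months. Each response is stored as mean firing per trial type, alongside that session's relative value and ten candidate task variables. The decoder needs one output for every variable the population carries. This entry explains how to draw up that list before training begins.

1. Fix the number of outputs first, from prior evidence or regression. Admit variables while each accounts for at least 5% more responses. Anything omitted now can never be read out.
2. Pool sessions sharing trial types and similar relative values, because preference differences smear clusters.
3. Centre and unit-normalise responses and candidates, then mirror the responses, since tuning can have either sign.
4. Run spherical k-means over a range of cluster counts. Compare with category-free simulations, because matching presupposes real clusters.
5. For each subset, assign responses to the signed variable with the highest cosine similarity. Calculate adjusted mutual information (AMI) with the clusters, weighting pools by size.
6. Take the best subset of the size fixed in step 1, even if a smaller one scores higher. Correlated variables readily share a cluster, so the overall maximum might supply only half the outputs needed.
7. Test recovery on simulated populations with our correlations, noise and session variability. That shortfall rests on limited evidence and cannot serve as a correction factor.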